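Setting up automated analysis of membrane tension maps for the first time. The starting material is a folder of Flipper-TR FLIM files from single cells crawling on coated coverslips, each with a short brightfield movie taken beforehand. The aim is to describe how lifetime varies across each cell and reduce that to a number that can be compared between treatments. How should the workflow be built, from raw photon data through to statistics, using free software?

I would use Python, reducing each cell to its front minus rear lifetime.

Read the photons with ptufile or sdtfile. Segment with Cellpose, check masks in napari, and keep only plasma membrane. Track the brightfield centroid to define the front independently of lifetime.

Make maps with PhasorPy, calibrated against a reference dye, which also reveals gradients across the field. For numbers, pool photons into five bins from rear to front, aiming for 10,000 each. Fit two exponentials with your measured instrument response using SciPy, and report the intensity-weighted mean lifetime.

On glass, the outer 1 to 2 µm reads high even at retracting edges, probably because it includes unadhered membrane. Give both end bins the same share of this rim so it roughly cancels.

Keep the whole-cell mean too, since differences hide uniform shifts. For cells without a clear direction, discard the outer 2 to 3 µm before taking periphery minus centre.

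Compare treatments in statsmodels using a mixed model grouped by experiment, with around 20 cells per condition on each of at least three days.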